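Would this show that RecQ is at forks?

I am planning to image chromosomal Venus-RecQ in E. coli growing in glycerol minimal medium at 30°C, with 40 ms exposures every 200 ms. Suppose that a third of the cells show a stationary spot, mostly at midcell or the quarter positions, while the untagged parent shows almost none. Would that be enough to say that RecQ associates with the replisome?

No, because you could get that picture without RecQ. Under this kind of imaging, plain Venus expressed from the recG or rep promoter gives stationary spots in about 30% of growing E. coli, while untagged cells stay below 1%. Why the spots hold still is unresolved. Their locations prove little, as the midcell and quarter windows take up some four fifths of the nucleoid.

Don't simply subtract 30%, though. Results aren't consistent across labs, and the recQ promoter needs its own check. Here is what I would do.

1. Above all, build a Venus-only strain. Take the recQ coding sequence out of your fusion and leave the transcription and translation signals intact.
2. Make sure that it is roughly as bright as the fusion. A dim control could create a false excess, and a bright one could mask a real one.
3. Wash some stationary-phase fusion cells and keep them in salts as your non-replicating sample. Expect some spots to remain, since even tagged DnaX and HolD retain them in about a quarter of non-growing cells.
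4. Image these and the growing fusion with the same settings. Keep the parent in the set to measure autofluorescence.
5. Hide the sample names and score at least three independent experiments. A stable spot stays within one pixel in three of four frames. Count transient ones separately.
6. Image tagged HolD, DnaX and HolA, present at four, three and one copies, to learn how few molecules you can see.

Say that RecQ binds forks if the growing fusion exceeds both the Venus-only and non-replicating samples by more than your replicate variation. If it beats Venus alone but stays high without replication, leave fork binding open. If it doesn't beat Venus alone, short visits or low copy numbers remain possible, so write "binding not detected" and give your calibrated limit.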